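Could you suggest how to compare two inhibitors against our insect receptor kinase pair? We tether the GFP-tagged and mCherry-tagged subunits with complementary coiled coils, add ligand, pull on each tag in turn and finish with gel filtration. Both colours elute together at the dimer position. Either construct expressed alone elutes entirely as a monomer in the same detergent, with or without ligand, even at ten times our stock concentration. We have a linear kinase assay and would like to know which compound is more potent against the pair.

You can run ordinary dose-response curves on this preparation. Tethered pairs cause trouble when one subunit forms a stable homodimer, often on binding ligand, because it can copurify and contribute its own activity and drug sensitivity. Your constructs each remain monomeric with ligand at well above working concentration, so the dimer peak can be assigned to the pair.

1. Pool that peak and use the same batch for both compounds. Hold ligand, ATP, substrate, detergent and solvent concentrations constant.

2. Prepare about ten threefold dilutions of each inhibitor. Include solvent controls and blanks without enzyme.

3. Preincubate for equal times, start with ATP and measure initial rates within your linear range.

4. Subtract the blanks, normalize to the solvent controls and fit a four-parameter logistic curve. If an IC50 approaches the enzyme concentration, lower the enzyme and repeat.

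5. Repeat independently at least three times and compare log IC50 values with their confidence intervals.

The lower IC50 identifies the more potent compound under these conditions. State the ATP concentration and that you assayed the tethered heterodimer in detergent.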